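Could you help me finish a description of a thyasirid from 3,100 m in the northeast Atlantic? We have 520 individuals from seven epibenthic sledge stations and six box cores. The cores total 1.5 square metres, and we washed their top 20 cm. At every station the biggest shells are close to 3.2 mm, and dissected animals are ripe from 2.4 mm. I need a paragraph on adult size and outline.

Before calling 3.2 mm full-grown, look in samples taken another way. Your stations could agree because they share the same sampling bias, and a ripe clam may still grow and change outline.

1. Start with museum lots from nearby trawls that bit deeply into the mud. Include bigger thyasirids identified as something else, and compare their prodissoconchs or DNA with yours. This matters far more than extra sledge tows.
2. Break down your lengths by gear, area and depth sampled. By the 95% limit of 3/area, your cores still allow about two large animals per square metre. Patchiness allows more, and sediment below 20 cm remains unexamined.
3. Check whether shell proportions level off with length. If they do not, leave the final outline open.

Meanwhile, write: "The largest available shell measures 3.2 mm, and gonads are ripe from 2.4 mm. Bigger individuals may have gone uncollected, so ultimate size and outline are not established."

Evidence for overlooked adults is sparse. If deep hauls show the same maximum, you can call the species minute with more confidence.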